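A yeast geneticist would naturally assume that a detection tag merely makes a protein visible. Yet one mutant cell-cycle protein reportedly worsens defects in finishing mitosis when tagged, and relieves them when untagged. Nobody knows why. Testing the tagged normal protein cannot settle matters, since the tag might act only alongside the mutation.

In general, an attachment can change the behaviour under study, and a sensible control can miss the change. Consider a case from RNA chemistry.

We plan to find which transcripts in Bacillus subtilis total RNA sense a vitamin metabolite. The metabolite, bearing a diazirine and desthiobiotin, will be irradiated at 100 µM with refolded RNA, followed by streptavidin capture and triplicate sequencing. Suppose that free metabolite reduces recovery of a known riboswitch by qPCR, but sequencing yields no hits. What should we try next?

The decorated metabolite, like the tagged mutant, is standing in for a molecule that may behave differently. Competition resembles the incomplete yeast control: it shows that the riboswitch binds the ligand, but says nothing about what else sticks.

The direction of the error is particular to RNA probes. Preinstalled desthiobiotin can raise nonspecific capture enough to bury a real target, probably because the tag or linker binds RNA weakly and crosslinking fixes those contacts. We could wrongly decide that nothing senses the metabolite.

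The geneticist can discard the tag, but capture requires one, so postpone it. Crosslink with a terminal alkyne probe, precipitate, and click on 0.1 mM desthiobiotin azide for an hour at 37 °C. Accept losing about half the material. Then repeat the sequencing against a matched diazirine-alkyne probe lacking the metabolite.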